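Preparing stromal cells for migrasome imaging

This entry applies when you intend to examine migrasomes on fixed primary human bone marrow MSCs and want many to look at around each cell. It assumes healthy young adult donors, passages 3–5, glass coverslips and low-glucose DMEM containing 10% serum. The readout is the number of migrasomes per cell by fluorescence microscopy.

Most people reach for fibronectin, because crawling cells leave migrasome-bearing fibres. However, poly-L-lysine (PLL) yields more per cell at 24 hours, and also outperforms laminins, collagen IV and bare glass.

1. Apply PLL at 5 µg/cm², since other doses are unproven. Initially, run fibronectin at 5 µg/cm² alongside it as a benchmark.
2. Fix at around 24 hours. Longer culture lowers the count per cell on fibronectin, and the peak on PLL is still unknown.
3. Label with fluorescent wheat germ agglutinin to reveal swellings on fibres, junctions and tips. Confirm their identity with TSPAN4, taking fibronectin as the positive control.
4. Score 50 or more cells per coating and repeat in a separate culture, to check that the gain holds for your cells.

Why does PLL help? So far there are only guesses. Firmer adhesion could help migrasomes form or stay attached, or extra retraction or longer fibres could offer more growth sites.

Reserve fibronectin for trails, chemoattraction and uptake work. Otherwise, adopt PLL whenever step 4 shows the higher count.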